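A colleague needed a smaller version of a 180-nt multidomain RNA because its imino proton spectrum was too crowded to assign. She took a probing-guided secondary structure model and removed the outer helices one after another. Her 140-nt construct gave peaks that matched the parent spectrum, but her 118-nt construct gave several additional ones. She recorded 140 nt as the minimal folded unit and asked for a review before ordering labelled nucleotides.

Calling 140 nt minimal could leave her assigning dozens of unnecessary residues. A cut can strand half a helix, which probably pairs elsewhere, and a deeper cut can remove it and restore the fold. Folding can also depend on one terminal nucleotide that neither prediction nor probing flags.

She should remove 10, 20, 30 and 40 nt from both ends, continuing to the target region and counting any residues added for transcription. She should then recombine the primers for asymmetric fragments, including ones below 118 nt. Each needs an imino spectrum under the parent's exact conditions. One clear new peak is suspect, as is losing a core peak, provisionally any that a shorter fragment shows at its parent position.

Where neighbours bracket a change, even if both fail, she should extend the shorter one nucleotide by nucleotide, then try trimming its other end. The shortest fragment with every core peak and no new ones needs an imino NOESY overlay on the parent. Evidence for such sensitivity is thin, but these spectra will show whether her RNA has it.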